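Sucrose gradients are meant to reveal which molecules travel together in a cell. However, a small RNA that clings weakly to ribosomes can let go during extraction and spinning, and so appear unattached. The ribosomes themselves give a beautiful profile. Quite generally, a preparation can preserve its most conspicuous landmarks while losing the thing being sought.

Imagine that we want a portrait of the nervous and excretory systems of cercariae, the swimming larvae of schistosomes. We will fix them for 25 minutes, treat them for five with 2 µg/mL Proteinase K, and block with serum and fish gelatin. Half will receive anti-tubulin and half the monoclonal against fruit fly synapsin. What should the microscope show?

Several different targets are being asked to withstand one harsh step. They seldom do so equally, and the casualties look as though they were never there. Digestion is our counterpart of the spin, and any brilliantly stained organ could offer the same empty comfort as the ribosome profile.

The analogy cannot say which organ will fade, but experience with cercariae can. Expect bright cilia in the excretory flame cells, poor synapsin staining, and often no neural tubulin labeling at all. An observer might blame poor antibody penetration and digest for longer, when the enzyme is probably destroying the sites that the antibodies recognize.

Stronger fixation helps retain the RNA, but here it isn't known to protect against digestion. For synapsin, leave out Proteinase K, fix for 2 hours in 4% formaldehyde, and permeabilize for 20 minutes in 1% SDS in phosphate-buffered saline. Keep the enzyme for a separate flame cell sample.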